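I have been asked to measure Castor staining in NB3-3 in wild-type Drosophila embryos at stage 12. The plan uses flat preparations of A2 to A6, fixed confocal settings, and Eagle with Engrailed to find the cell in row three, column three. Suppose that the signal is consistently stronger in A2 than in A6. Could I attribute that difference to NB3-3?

I would be trusting one signature across several segments, which fails if something else can present it. Some Listeria strains, for instance, give another serotype's PCR bands and get counted under its name.

For that to happen here, I need a rival Eagle-positive cell. The thorax has one, making five per hemisegment instead of four. It is Msh-positive and takes the expected position, while NB3-3 is its Msh-negative lateral neighbour.

My segments, however, are all in the wild-type mid-abdomen, where that cell is absent and the classical position is right. So yes, the staining difference would belong to NB3-3. I will pick the Eagle-positive, Engrailed-negative neuroblast at row three, column three and measure it as planned.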